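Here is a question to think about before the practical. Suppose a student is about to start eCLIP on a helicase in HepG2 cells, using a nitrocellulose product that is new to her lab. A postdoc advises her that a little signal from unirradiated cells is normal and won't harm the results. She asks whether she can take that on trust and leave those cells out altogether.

She can trust the advice as an expectation, but she still needs the lane. In HepG2 eCLIP, material that never saw UV does light up on certain nitrocelluloses, commonly at around a tenth of the crosslinked level. And yes, once you normalize to size-matched input, the enrichments come out much the same on high- and low-background membranes.

But notice that her protein and her membrane are both new. Some proteins reach a fifth or more, and levels needn't carry over between products, lots or transfer conditions. Even a membrane with very little contaminating RNA can give the brighter control.

So she takes four million irradiated cells and four million unirradiated cells, immunoprecipitates, and labels each with a half reaction of pCp-biotin. She transfers both to the new membrane and compares chemiluminescence where she intends to cut. Beyond roughly a fifth, which is only a rule of thumb, she adds libraries on a lower-background product and asks whether peaks and enrichments agree as well as replicates do. If the lane is merely faint against a strong smear, she keeps her membrane and sequences.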